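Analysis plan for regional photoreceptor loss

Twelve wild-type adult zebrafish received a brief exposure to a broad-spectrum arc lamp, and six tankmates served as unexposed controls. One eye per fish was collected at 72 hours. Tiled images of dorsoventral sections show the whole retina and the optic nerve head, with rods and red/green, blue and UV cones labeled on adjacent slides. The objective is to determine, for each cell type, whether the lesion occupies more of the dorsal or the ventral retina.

Most analysts would first split each image at the nerve. Because that landmark lies ventrally, doing so assigns the central damage band to dorsal retina and may invert the rod comparison. We will instead bisect the traced margin-to-margin arc, of length L. Each subtype's borders will be set against corresponding control positions, with rods requiring a rhodopsin reduction of 50% or more. Damaged length on each side of the bisection will be expressed as a percentage of L/2 and compared within fish. We will then shift the divider by our tracing error to test whether each conclusion holds.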